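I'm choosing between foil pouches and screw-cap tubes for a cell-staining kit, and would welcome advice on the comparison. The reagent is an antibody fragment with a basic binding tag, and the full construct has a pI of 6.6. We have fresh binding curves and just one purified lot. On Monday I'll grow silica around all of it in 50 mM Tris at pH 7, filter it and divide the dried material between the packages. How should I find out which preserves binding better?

Change Monday's preparation first, or you may have nothing to package. Near-neutral proteins can escape the filter almost entirely in Tris, even with a basic tag, and adding magnesium can give solid holding little protein.

Try 50 mM glycine at pH 7.4, without Tris or additives, keeping an eye on pH. It can trap nearly everything, but experience is limited, so compare it with Tris in 1 mL first. Spin, wash and calculate capture as 1 − (protein mass left in the liquids)/(mass supplied). Scale up the winner, split that batch between packages, and compare binding per milligram of released protein after storage.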